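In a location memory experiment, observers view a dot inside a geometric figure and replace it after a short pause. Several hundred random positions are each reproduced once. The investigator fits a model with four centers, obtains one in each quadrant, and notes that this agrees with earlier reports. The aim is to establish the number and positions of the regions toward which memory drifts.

**1. Has the number been established, and would centers at the corners do better?**

No. Four was an input, so agreement with other four-prototype fits cannot confirm it. Such fits can both misplace and undercount regions, and a corner version retains the same assumption. These results should be labeled as having an imposed, possibly low count.

**2. What measurement would answer the question?**

Use serial reproduction. Begin some 500 chains at uniform random locations, giving each response to a new observer as the next stimulus. Continue for about 20 steps, extending until the distribution is stable. If observers share a prior and sample their posterior, the endpoints approximate that prior. Smooth them with Gaussian kernels about 0.025 of image size wide, anticipating regions of varied strength and length near edges and vertices.

**3. How should a count be reported?**

Include only peaks that recur in separate halves of the chains and under different smoothing. Give the kernel width and viewing conditions, because broad kernels merge peaks and very short exposures simplify maps. No count is universal.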